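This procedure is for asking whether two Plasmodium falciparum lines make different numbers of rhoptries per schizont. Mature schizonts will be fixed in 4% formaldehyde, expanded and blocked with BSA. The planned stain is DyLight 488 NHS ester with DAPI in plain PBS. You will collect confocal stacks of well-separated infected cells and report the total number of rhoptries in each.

1. Dilute the NHS ester in plain PBS. This highlights protein-dense structures, and rhoptries are among the clearest. The diluent needs changing when a question depends on membrane boundaries, such as whether a signal lies inside the nucleus. For that work, dye in 3% BSA/PBS outlines the red cell, parasite and nuclear membranes. A total rhoptry count in an isolated schizont needs none of those outlines, so the usual diluent is right.

2. Block the expanded gels as normal. A BSA block followed by staining in PBS still gives the protein-dense pattern, so it will not compromise the count.

3. Stain with the dye and DAPI in the dark, using the same concentration, time and temperature for both lines. Equal treatment keeps a weakly stained batch from appearing to have fewer organelles.

4. Wash the gels and re-expand them in water. Washing removes free dye, and full expansion helps separate rhoptries that lie close together.

5. Select intact schizonts of comparable maturity, guided by DAPI and overall appearance. Rhoptries develop during schizogony, so a difference in age could be mistaken for a difference between lines.

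6. Acquire stacks through the whole of each cell, with matched settings and no saturation. Truncated stacks lose rhoptries, and saturated signals can merge neighbours.

7. Hide the sample identities and count through the slices, marking each rhoptry once. Projections can superimpose members of a pair. Use shape and position to distinguish rhoptries from other bright structures, such as centriolar plaques.

8. Record the diluent with every image, so that later users compare only equivalently stained samples.

9. Summarise the totals for each independent culture, since cells from one preparation share its handling. Compare the two lines using these counts from the plain PBS stain.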